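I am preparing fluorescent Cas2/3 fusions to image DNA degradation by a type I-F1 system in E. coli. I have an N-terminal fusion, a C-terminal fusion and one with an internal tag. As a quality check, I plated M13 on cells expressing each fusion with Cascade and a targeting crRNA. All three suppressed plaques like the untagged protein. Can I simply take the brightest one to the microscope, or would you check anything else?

I would check function another way, because a fusion ruined by its tag could pass your test. In type I-F1, Cascade binding can be enough to stop M13 plaques. Repeat the plating with Cas2/3 omitted, keeping the targeting crRNA and your imaging induction level. If protection persists in full, all three fusions remain untested.

Choose the tag by plasmid transformation. You need the three fusion strains, the untagged strain and the Cascade-only strain, ideally with a nuclease-dead control as well. Give separate aliquots a non-target plasmid or a multicopy plasmid with the PAM and perfectly matching protospacer. Spread dilutions on inducing plates that select for all plasmids. For at least three independent experiments, calculate interference as non-target colonies per microgram over target colonies per microgram.

Expect Cascade to lower target colony numbers appreciably by itself. That level is your baseline for an inactive fusion. Provided the untagged protein stands well above it relative to scatter, choose the fusion closest to untagged. Then purify it and confirm ATP-dependent target degradation before you start imaging.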